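A physiologist would reasonably assume that two mice with equal fat readings on a body scanner are equally fat. Germ-free mice, however, have an enlarged gut pouch, and some of its contents register as fat. Matching readings can hide a leaner animal.

Engineers of plant sugar chains can be similarly misled. They judge a modification by the disappearance of binding to the unmodified chain, but incomplete chains also escape binding and get scored as successes. Each method pools the thing sought with something else.

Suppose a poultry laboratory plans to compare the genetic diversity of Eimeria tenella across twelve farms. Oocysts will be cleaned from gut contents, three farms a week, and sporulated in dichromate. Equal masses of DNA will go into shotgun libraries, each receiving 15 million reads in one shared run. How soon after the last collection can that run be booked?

The date depends on when a nanogram of extract contains enough parasite. Host and bacterial DNA probably enters the total, like the pouch contents or the incomplete chains. Equal inputs can therefore conceal very unequal parasite amounts, and missed variants could make the freshest samples look least diverse.

Here the remedy is a peculiarity of the material, and rests on sparse evidence. Fresh oocysts can yield almost no parasite reads, while five weeks of storage brings roughly 9× depth, probably as stray DNA degrades. Finishing sporulation delivers little of that gain, and waiting costs virtually nothing in organellar reads.

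Give every batch five weeks in 2% potassium dichromate, agitated at about 21°C, before washing and extracting. Book the run five weeks after the last harvest, plus time for libraries and a shallow pilot.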